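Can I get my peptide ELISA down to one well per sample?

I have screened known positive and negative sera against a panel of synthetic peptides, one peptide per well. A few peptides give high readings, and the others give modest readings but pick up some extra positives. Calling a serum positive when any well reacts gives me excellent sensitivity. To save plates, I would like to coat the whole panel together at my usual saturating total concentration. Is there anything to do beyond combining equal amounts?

Best answer: Your readings arose on surfaces where each peptide was surrounded by identical copies, so antibodies could hold on with both arms. With N peptides sharing a well, only about 1/N of neighbors match. That is probably why a mixture typically reads below a serum's best single peptide, even with antigen in excess. Strong peptides may lose only a few points of sensitivity, but moderate ones can lose twenty or more, so your present coverage will not simply transfer.

Start with only the strong peptides, each at the total concentration divided by N. Run that mixture beside the separate wells on the same sera, including weak reactors, with identical detection reagents. Subtract each serum's no-peptide background, and give the mixture its own cutoff from your negatives. Add a modest peptide only if it gains more positives than it loses at the same specificity.

Labs report different outcomes with small mixtures, so check yours, then confirm on independent sera against both the separate wells and the best single peptide.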